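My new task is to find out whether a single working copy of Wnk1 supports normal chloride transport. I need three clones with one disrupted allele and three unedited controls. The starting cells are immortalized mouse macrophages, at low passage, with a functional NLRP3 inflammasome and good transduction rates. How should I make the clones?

Any clonal method puts a long stretch of proliferation before the screen, and genotypes that survive badly go missing along the way. These cells invite that problem. Complete WNK1 loss appears to be selected against when the inflammasome works, probably through ion loss and pyroptosis. For nulls, I'd need a parent lacking NLRP3, ASC or caspase-1, or Cre deletion without cloning.

To spoil my comparison, though, the selection would have to remove a genotype I'm comparing. One allele still restrains NLRP3, and both heterozygotes and wild types come through cloning. Nulls may well die in my plates, but I would have discarded them anyway.

Ordinary editing of this line will do. I'll deliver Cas9-GFP with exon 1 guides, sort single cells, and choose clones whose sequences show one frameshifted and one intact allele, along with unedited siblings.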